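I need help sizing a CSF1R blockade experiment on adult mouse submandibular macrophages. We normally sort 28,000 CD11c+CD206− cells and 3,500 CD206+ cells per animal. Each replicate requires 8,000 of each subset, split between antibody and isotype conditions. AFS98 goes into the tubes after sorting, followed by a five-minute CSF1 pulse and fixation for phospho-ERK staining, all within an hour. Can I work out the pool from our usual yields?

Yes, your usual yields are the right starting point. They become unreliable when mice receive the antibody before harvest, because the subsets can then be depleted unequally. CD11c+ cells fall markedly, whereas labs disagree about how well CD206+ cells persist, so you would need pilot counts if you ever moved to injections. Your cells first meet AFS98 after they have been sorted, and it cannot change how many you collect.

Multiply the cells required by a safety factor, divide by the yield per mouse, and round up. With a factor of 1.5, your target is 12,000 cells of each type. One mouse covers the CD11c+ requirement. For CD206+ cells, 12,000 ÷ 3,500 is about 3.4, so pool four mice per replicate.

Use animals of the same age and sex as those behind your yield figures, and keep the digestion and gates unchanged. Divide each pool between AFS98 and isotype so that the comparison is paired. On the first run, confirm that your margin covers the cells lost during fixation and washing.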